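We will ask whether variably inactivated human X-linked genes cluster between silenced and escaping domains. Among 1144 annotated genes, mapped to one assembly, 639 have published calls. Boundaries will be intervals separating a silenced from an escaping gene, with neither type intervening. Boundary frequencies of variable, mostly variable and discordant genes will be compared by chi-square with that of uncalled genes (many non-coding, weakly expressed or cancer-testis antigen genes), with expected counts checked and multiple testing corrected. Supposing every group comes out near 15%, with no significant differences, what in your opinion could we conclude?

You could conclude that variably inactivated genes show no detectable tendency to cluster between silenced and escaping domains. About 85% would lie outside boundaries, so sitting at a domain edge would not explain most variable inactivation.

The uncalled genes deserve a moment's thought as a control, since they differ in kind from called genes and may be distributed differently. To hide a real enrichment, however, they would have to be concentrated in boundaries themselves, and by about the same amount as each of the three test groups. Little about low expression or non-coding status suggests that. Cancer-testis genes often occur in tandem arrays, which adds noise, but arrays within long silenced stretches would lower the control frequency and make enrichment easier to find. Uncalled genes are also the natural comparison, because silenced and escaping genes define the boundaries and cannot fall inside them. With about 505 controls, the baseline is reasonably well estimated, and the finding that most variable genes lie elsewhere does not depend on it at all.

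Report each proportion with its confidence interval. For a group of 40 genes, 15% would carry an interval of roughly 7% to 29%, so a modest enrichment could be missed in a small category. Similar values across all three groups would nevertheless be good evidence against strong clustering at boundaries.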